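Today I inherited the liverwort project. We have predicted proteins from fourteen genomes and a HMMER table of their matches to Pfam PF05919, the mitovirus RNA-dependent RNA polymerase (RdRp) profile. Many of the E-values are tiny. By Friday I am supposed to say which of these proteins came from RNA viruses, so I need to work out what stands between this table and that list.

I can't take the profile's name on trust. Its source alignment has included reverse transcriptase (RT) relatives such as maturases, so even a tiny E-value could mean an RT.

I'll build a tree from that alignment and label the RdRp and RT groups using members of known function. If both appear, each gets its own profile. Then I'll score every liverwort hit against both, keep those with the higher RdRp bit score, and leave near ties unresolved. Should our release prove clean, I'll skip the split but still compare against RTs. Survivors need further validation before Friday.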